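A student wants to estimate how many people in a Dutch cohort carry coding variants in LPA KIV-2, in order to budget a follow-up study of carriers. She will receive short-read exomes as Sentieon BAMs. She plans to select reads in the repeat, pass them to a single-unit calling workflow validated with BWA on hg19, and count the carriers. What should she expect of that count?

**What would a quick count get wrong?**
It would rest on substantially less accurate calls, so people could be wrongly listed or overlooked. The provider's alignment determines which reads get selected.

**Doesn't aligning to one unit correct this?**
No. That step sees only the selected reads, and anything excluded stays excluded.

**What should she do before setting the budget?**
She should remap every read to the whole genome with the validated BWA version, options and hg19 reference. She should then extract, call variants and base her budget on the new carrier count.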